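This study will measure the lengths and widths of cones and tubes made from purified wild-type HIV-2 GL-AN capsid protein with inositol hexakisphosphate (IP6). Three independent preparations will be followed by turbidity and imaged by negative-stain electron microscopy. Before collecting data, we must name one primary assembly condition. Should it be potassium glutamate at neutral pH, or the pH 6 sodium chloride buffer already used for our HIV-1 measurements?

The primary condition will be glutamate at neutral pH. With IP6, this protein begins assembling within minutes in about 1 M glutamate, whereas matched NaCl gives little or nothing to measure. The pH also matters, because glutamate reactions below pH 7 yield mainly spheres.

Each reaction will contain 200 µM protein, 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, and will run for one hour at 37 °C. We expect some spheres among the cones and tubes and will count them separately.

Because findings vary among laboratories, each preparation will also be divided among 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, with everything else fixed. We will record absorbance at 350 nm, but score assembly only when micrographs show ordered particles, as aggregates raise turbidity too.

Particles confined to glutamate will support our choice. Particles at 3 M NaCl will show that concentrated chloride also works, and matching rates and shapes in both 1 M salts will show that glutamate is unnecessary. The main size analysis will use the potassium glutamate samples.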